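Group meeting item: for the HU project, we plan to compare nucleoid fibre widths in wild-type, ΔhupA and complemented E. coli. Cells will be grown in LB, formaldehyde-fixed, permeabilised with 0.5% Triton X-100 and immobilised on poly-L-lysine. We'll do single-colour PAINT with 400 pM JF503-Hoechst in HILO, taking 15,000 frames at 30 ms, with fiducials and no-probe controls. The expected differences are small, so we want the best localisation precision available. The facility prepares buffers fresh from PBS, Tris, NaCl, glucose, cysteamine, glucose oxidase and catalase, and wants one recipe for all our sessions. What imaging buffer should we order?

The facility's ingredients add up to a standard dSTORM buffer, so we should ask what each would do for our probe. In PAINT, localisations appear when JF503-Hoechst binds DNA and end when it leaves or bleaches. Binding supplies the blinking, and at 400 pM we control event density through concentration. That settles switching, but which buffer gives the most photons while the probe is bound? A thiol might darken the dye or help it, and principles alone won't tell us. The answer comes from limited experimental evidence in fixed E. coli: this probe tends to give more photons per frame and better precision in Tris with cysteamine than in PBS, without noticeably shorter events. The cause is unproven, so we should adopt the whole recipe.

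We will order 100 mM Tris, 100 mM cysteamine and 10 mM NaCl at a final pH of 8.0, made fresh, with no oxygen scavenger. Leaving out the thiol risks giving up precision we need. One field imaged in both this buffer and PBS, with washes between, will check brightness, precision and event duration.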